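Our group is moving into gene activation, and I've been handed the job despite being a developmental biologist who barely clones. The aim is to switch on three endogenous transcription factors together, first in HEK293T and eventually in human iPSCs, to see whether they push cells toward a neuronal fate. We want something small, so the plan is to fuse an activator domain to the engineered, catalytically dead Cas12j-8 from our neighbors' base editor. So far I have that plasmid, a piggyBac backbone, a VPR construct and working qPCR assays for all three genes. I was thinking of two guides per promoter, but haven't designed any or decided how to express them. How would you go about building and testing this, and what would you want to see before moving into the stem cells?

I'd build dCas12j-8-VPR and test individual guides before multiplexing, since good base editing doesn't guarantee good activation.

1. Replace the deaminase and any UGI with a design carrying C-terminal VPR, nuclear localization signals and a 2A fluorescent marker. Outsourcing this cloning is reasonable.
2. Design four or five guides per promoter, roughly 50 to 300 bp upstream of the transcription start site, using TTN PAMs and your neighbors' repeat and spacer length.
3. Give each its own U6 plasmid for screening.
4. Transfect HEK293T with 500 ng total DNA per well of a 24-well plate and run qPCR at 48 to 72 hours. Include nontargeting guides and a dCas9-VPR positive control.
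5. Pool the best two per gene, then assemble the winners by Golden Gate as a plain repeat-spacer array under one U6. Dead Cas12j-8 can use three-guide arrays for base editing in HEK293T without tRNAs or ribozymes. Six guides, activation and low-copy expression in iPSCs are less certain, so check against that pool in both cell types. If the array trails, try reordering spacers or adding a 3′ ribozyme, then tRNAs or separate promoters.

Before iPSCs, I'd want all three genes induced together in three experiments, with immunostaining showing the proteins in the same cells. Compare expression with neuronal RNA, because huge fold changes from almost nothing can mislead.

Then use doxycycline-inducible piggyBac, watch for silencing, and score TUJ1 and MAP2 at one to two weeks alongside an NGN2 cDNA control. If only dCas9-VPR works, use it, as piggyBac carries it comfortably.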